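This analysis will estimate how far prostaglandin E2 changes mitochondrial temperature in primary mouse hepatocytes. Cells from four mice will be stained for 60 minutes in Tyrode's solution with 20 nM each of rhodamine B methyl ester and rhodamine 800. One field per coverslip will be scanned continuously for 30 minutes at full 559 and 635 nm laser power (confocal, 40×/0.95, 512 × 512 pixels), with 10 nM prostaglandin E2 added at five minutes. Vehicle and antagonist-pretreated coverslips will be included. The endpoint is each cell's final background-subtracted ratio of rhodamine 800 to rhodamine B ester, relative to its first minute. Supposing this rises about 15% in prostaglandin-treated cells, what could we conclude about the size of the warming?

The ratio reports temperature because rhodamine B ester dims by roughly 2% per degree while rhodamine 800 changes little. Taken literally, a 15% rise means about 6–7°C of warming. However, losing just 13% more of the rhodamine B signal than of the reference gives the same result.

The light dose can be compared with that margin. Assuming roughly 0.1–1 mW at the sample over a field 300 µm across, average irradiance is about 0.1–1 W/cm². With an absorption cross-section near 4 × 10^-16 cm², each molecule is excited roughly 100–1,000 times per second, or 200,000 to two million times in 30 minutes. Bleaching probabilities of around one per million to one per hundred thousand excitations then imply losses from about a fifth to nearly everything. Two different dyes under different lasers are unlikely to fade equally. Any dye left in the bath could replenish them, but loading takes tens of minutes, so exchange cannot be assumed to keep up. Differential bleaching could readily match the whole signal, or mask a larger one.

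The same illumination generates reactive oxygen inside mitochondria and can depolarise them. Both dyes are cations retained by membrane potential, and a drop of only about 4 mV changes equilibrium accumulation by 15%. The ratio cancels shared loss, but not differences in binding and efflux rate. Vehicle coverslips will reveal the common drift, although subtraction is unreliable if prostaglandin alters potential or sensitivity to light damage. An antagonist would block those effects too.

The 15% rise therefore cannot be converted into a warming, and vehicle cells will probably drift substantially as well. Only the excess over vehicle is a candidate signal. Sizing it requires low power and sparse frames that give a flat vehicle trace, comparison with fields imaged only at the start and end, a membrane potential check, and temperature calibration in these cells.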